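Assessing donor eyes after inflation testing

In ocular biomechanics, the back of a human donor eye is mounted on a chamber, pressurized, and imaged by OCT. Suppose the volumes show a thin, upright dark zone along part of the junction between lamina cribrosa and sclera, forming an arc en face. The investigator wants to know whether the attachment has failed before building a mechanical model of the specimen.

Darkness at this junction need not mean missing tissue. Scleral collagen is birefringent and can put light into a polarization state that ordinary OCT does not register. Neighboring sections pass through similar collagen, so even a continuous arc may be an artifact.

The deciding measurement is a dense volume with two orthogonal detection channels at equal reference power. From their complex signals, compute A = |E1 + E2|² and B = |E1|² + |E2|². Start with A, which behaves like ordinary OCT, to establish that you have the right section. Then switch to B, which is independent of polarization. A zone that fills with signal is artifactual. One that stays dark favors detachment, provided nothing shadows it. Compare both en face views too.

If shadows interfere, convert both images using μ = ln(1 + I/S)/(2Δ), where I is linear intensity, S is summed intensity below the pixel, and Δ is axial spacing. This conversion alone leaves birefringence artifacts in place.

Their frequency in donor tissue is uncertain. Lacking two-channel data, name the instrument, call the detachment suspected with birefringence artifact not excluded, and model the junction both intact and detached.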